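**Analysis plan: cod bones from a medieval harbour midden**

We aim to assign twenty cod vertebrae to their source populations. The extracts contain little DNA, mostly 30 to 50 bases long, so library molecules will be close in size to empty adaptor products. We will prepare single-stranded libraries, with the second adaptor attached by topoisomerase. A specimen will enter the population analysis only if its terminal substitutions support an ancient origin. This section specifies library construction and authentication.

**Main decision.** No library used for authentication will receive uracil-DNA glycosylase (UDG) or APE 1. These enzymes destroy dimers made from a uracil-bearing adaptor, but UDG also removes the deaminated cytosines we need to observe. Prior copying is no guarantee of safety, because topoisomerase joins the second adaptor to the original strand, and the copy is completed only after digestion. The 3′ C-to-T signal can vanish while the 5′ signal remains, an asymmetry that is unexplained. Yield, insert size and mapping rate would give no warning.

**Construction**

1. We will obtain a short, 5′-phosphorylated first adaptor carrying a dSpacer, a stable abasic analogue, in place of the uracil near its 5′ end. It will be HPLC-purified, since unphosphorylated contaminants probably feed dimer formation.
2. We will ligate it, copy with Taq, attach the second adaptor and purify.
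3. We will fill the nick in the PCR mix at 72°C for five minutes before denaturation, then amplify with a uracil-tolerant polymerase.

**Controls.** A blank will test whether dimers stay suppressed without APE 1, which is reportedly dispensable. Because dSpacer is less effective than digestion when template is very scarce, an input dilution series will establish where dimers emerge.

**Authentication.** After shallow sequencing, we will map reads to cod and plot substitutions from each end separately. We expect C-to-T to climb towards both termini. We will not require 3′ G-to-A, which characterises double-stranded preparations. Should any UDG-treated library show damage only at the 5′ end, we will rebuild it from the same extract without UDG before judging the bone.

**Limits.** Evidence for this signal loss is thin and confined to topoisomerase chemistry. A protocol that gives the copy both adaptors before digestion may avoid it, but we would adopt one only after comparing treated and untreated aliquots.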